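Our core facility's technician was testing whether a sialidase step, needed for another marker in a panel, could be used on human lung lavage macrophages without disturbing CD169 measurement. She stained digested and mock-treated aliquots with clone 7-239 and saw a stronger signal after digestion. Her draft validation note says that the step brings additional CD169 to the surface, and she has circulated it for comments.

The first instinct is to trust a high-affinity antibody to count every receptor, so that more signal means more protein. With 7-239, that is unsafe. CD169 holds on to sialic acids on its own membrane, and although each bond is weak, their local density plausibly lets them obstruct the antibody. Sialidase would then brighten the cells without delivering any new receptor.

Before concluding anything, she should repeat the test with additional tubes containing only clone 7D2. It also blocks the ligand site, but masking affects it much less, so it tracks quantity better. She should verify digestion by a drop in MAL-II binding, titrate both antibodies on both aliquots, and compute each clone's digested-to-mock ratio from background-corrected medians.

If 7D2 stays close to one while 7-239 repeatedly exceeds it, the note should describe unmasking and recommend 7D2 for the panel. If both increase markedly, an immunoblot of biotinylated surface protein can test her explanation. The contrast between these clones is not established in primary macrophages, so her own check matters.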